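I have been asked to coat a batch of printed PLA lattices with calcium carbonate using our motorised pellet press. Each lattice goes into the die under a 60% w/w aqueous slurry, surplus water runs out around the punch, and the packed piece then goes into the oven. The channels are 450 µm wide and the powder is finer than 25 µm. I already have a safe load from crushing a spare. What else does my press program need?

Normally I would creep up to the load at a few millimetres per minute, but that leaves little coating, however roomy the channels. Water probably drains away first, leaving paste too stiff to enter. So I will program displacement control at 150 mm/min, with no slowing until the target load stops the punch. If a spare shows overshoot, I will lower the trigger and keep the speed. The evidence is preliminary and my die is different, so I will vary speed at fixed load and heating, and settle where mass gain levels off.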